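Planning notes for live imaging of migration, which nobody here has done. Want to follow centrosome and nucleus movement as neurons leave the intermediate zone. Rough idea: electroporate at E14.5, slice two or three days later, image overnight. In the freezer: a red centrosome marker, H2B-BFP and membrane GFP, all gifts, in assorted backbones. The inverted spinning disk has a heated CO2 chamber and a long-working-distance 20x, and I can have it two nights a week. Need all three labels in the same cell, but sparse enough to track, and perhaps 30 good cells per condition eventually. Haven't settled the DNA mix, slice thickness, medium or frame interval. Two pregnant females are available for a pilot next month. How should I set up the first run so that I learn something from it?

I'll use the first female to test labeling and slice health, staggering the second a week later for corrections. First I'll check promoters, since CMV inserts should move into CAG. I'll also compare the plasmids uncut on a gel, because larger, slower DNA can miss the earlier-born cells leading migration.

For sparse colabeling, I'll make membrane GFP Cre-dependent (1 µg/µL) with CAG-Cre at 5 to 10 ng/µL, plus centrosome marker and H2B-BFP at 0.3 µg/µL each. Without cloning, I'll use 0.5 µg/µL GFP and image the patch edges. If leading cells lack the largest plasmid's label, I'll match plasmid sizes.

At E16.5, I'll cut 300 µm slices onto inserts in glass-bottom dishes, in Neurobasal with B27 and glutamine. Beforehand, I must confirm the 20x focuses that high, or else embed in collagen on glass.

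I'll image 40 µm stacks in 2 µm steps every 10 minutes, omitting 405 nm at half the positions. Stalling only with 405 means phototoxicity, while stalling everywhere suggests culture trouble. Five trackable cells would be a success.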